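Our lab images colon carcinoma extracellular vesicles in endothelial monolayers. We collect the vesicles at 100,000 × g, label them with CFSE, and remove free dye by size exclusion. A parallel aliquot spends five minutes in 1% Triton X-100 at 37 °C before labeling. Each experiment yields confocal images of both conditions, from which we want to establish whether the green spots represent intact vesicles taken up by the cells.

1. Check both eluates by particle counting, fluorescence, and electron microscopy before calling the Triton aliquot a blank. It can remain as bright as untreated material, because surviving vesicles and protein aggregates both bind CFSE and elute early.
2. If bilayers persist, pilot longer, larger-volume lysis. Detergent per lipid is about 10^11 × microliters of 1% Triton / particle count, and two or three may be marginal.
3. If fluorescent particles lack bilayers, try a density gradient, since aggregates are likely. Neither remedy is validated, so recheck the eluates.
4. Run buffer, dye-only, and processed unconditioned-medium controls. They reveal autofluorescence, carryover, and serum particles, but miss cell-derived aggregates.
5. Apply equal volumes from equal inputs, with a dilution series, so that losses are detectable.
6. Measure area above a blank-derived threshold, omitting autofluorescent debris. Report 100 × (treated − dye-only) / (untreated − dye-only), with a confidence interval across preparations.
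7. If this stays high, write "cell-associated CFSE-labeled material," because vesicle uptake is neither established nor disproved.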